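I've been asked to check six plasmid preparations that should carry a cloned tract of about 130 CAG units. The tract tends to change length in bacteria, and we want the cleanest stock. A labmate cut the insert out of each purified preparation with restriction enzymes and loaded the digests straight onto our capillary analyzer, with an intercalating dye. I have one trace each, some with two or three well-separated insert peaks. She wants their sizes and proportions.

The usual approach is to list the peaks from one trace per sample, and its weakness is that one trace cannot show whether a peak would recur. That matters for PCR across long, somatically expanded repeats. There, local peaks change position and height between reactions, possibly because only a few templates start amplifying, and I would need several independent PCRs per sample.

These digests, though, went straight onto the instrument. The signal comes from the vast number of insert molecules loaded, with no amplification step to magnify a chance handful. A distinct insert peak therefore reflects material that is in the tube, and one trace per preparation will do.

I'll check the ladder, confirm that digestion was complete and make sure nothing is off scale. Then I'll size and integrate each insert peak. Because the dye signal follows mass, I'll divide each area by its fragment length before calculating molar proportions. I'll recommend the stock with the largest share of full-length insert.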